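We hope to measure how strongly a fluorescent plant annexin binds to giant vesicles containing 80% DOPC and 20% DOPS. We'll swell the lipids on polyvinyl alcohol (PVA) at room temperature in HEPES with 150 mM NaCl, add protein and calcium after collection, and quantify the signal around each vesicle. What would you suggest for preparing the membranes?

Begin with a pipette harvest. Lay down 5 µl of 1 mg/ml labeled lipid over a 22 mm circle, dry and swell it, then gently work 200 µl of buffer up and down immediately above the PVA. Neither tap nor sonicate.

With DOPC alone, this saline produces crowded, attached hemispheres, and tapping detaches clusters, whose contacts would confuse your binding signal. Sonication adds defects. The same behavior is unproven with charged DOPS, so score singles, clusters and damaged vesicles by fluorescence before adding calcium. Then quantify annexin on the intact, isolated ones.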